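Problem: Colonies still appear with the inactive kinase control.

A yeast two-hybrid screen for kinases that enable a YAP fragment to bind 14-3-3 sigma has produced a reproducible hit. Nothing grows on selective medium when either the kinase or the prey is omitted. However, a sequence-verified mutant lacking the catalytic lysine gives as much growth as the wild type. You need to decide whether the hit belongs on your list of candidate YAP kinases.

Compare wild-type kinase, inactive kinase and empty vector in mammalian cells expressing YAP, checking that expression is similar. Quantify phosphoprotein stain over total protein for immunoprecipitated YAP, then bound over input YAP on 14-3-3 beads. Keep the hit if wild type raises both readouts above both controls by more than replicates vary.

Until then, its status is undetermined. Rejecting it for those colonies is unsafe, because a kinase that phosphorylates YAP may also physically link the partners, which alone can support growth. How often this happens is unknown.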